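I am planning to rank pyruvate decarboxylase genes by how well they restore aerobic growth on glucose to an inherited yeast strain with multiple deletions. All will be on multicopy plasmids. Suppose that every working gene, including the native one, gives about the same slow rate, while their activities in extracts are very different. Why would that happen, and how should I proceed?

Growth in such a host can hit a ceiling that more enzyme activity does not lift. Expect, in that case, native rescue at around a third of the wild-type rate, with even 30-fold activity differences hidden. The masking itself is established. Its likeliest source is an unidentified background defect, but the slow host might instead maintain or tolerate the plasmid poorly.

Before screening, run replicate cultures of the wild-type parent and of your host with empty vector, the native gene and a weak but working enzyme, all in your assay medium. This tells you whether you have the problem, though not why. Go ahead if native rescue clearly outpaces the weak enzyme and attains around 70% of the parent's rate or better. Back up an in-between result with assays.

If things turn out as you suppose, rank by the extract activities. Should you need growth as the readout, remake the deletions with Cas9 in a healthy parent, an approach that has worked before. If that costs too much, try single integrated copies. Either way, repeat the controls and rank by growth only once they pass.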